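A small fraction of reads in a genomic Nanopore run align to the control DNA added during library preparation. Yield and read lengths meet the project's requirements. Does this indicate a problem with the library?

No, this is expected. The control DNA receives adapters and is sequenced along with your sample, so a small fraction of control reads alongside good yield and read lengths means the preparation worked.

Remove those reads before assembly or submission, for example by aligning to the control reference with minimap2 or using chopper's contamination filter. The standard control is a roughly 3.6 kb piece of lambda, so if your sample could contain related prophage, as E. coli can, discard only reads that match over nearly their whole length.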